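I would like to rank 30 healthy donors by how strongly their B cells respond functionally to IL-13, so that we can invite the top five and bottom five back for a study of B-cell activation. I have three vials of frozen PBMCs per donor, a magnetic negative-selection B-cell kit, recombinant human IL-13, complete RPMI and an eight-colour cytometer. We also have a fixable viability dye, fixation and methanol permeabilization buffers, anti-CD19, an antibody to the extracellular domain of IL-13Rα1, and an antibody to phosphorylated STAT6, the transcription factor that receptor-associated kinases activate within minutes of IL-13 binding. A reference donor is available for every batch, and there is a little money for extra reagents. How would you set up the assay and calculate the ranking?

Let's start from the score beside each donor's name. With the reagents on hand, it would naturally be the rise in phospho-STAT6 after about fifteen minutes of IL-13. That requires receptor binding and kinase activity, so it improves on receptor staining, which shows only that one chain is present.

But you want a functional response, and STAT6 must still enter the nucleus, drive transcription and keep doing so despite feedback inhibition. Two donors could match at fifteen minutes and differ considerably a day later. Phosphorylation might track the outcome, but nothing here establishes that, and you would be choosing ten people on the assumption.

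What could we measure further downstream? Proliferation and class switching generally need a partner stimulus such as CD40 ligation, which brings its own donor variation. From known B-cell biology, IL-13 alone raises surface CD23, and an antibody to that is affordable.

Could CD23 mislead us too? Monocytes respond to IL-13 and could influence their neighbours, but your negative selection removes them. Dead cells can be excluded with the dye. Cell composition is harder to dismiss, because naive B cells generally respond better than memory cells, and their share varies between people. A whole-population score could largely rank that share, so I would gate on CD27-negative cells. A poor thaw could also put someone in the bottom five, which justifies an independent repeat.

So I would buy anti-CD23 and anti-CD27. Thaw and rest the cells, purify the B cells, and culture them at equal density for about 48 hours with medium alone or a short IL-13 dilution series, choosing the range with your reference donor. Stain for viability, CD19, CD27 and CD23, without methanol.

In live, CD27-negative B cells, subtract the unstimulated median CD23 fluorescence from each stimulated value, since ratios would exaggerate low baselines. Take the area under that curve against log dose and divide by the batch reference. Repeat from a second vial and average.

I am reasonably confident in this choice: rank the donors on CD23 induction.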